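Read the chromatogram hastily and you would say that the sugar chain has no galactose at its tip, since a galactose-cleaving enzyme left its peak unmoved. But zebrafish egg chains can carry a galactose-on-galactose cap that the bovine testis enzyme cannot remove, even while it digests ordinary controls.

Gene traps offer a similar surprise. They join a host transcript to a fluorescent reporter, but splicing sometimes bypasses the intended junction and removes the sequence your primers need. You recover nothing, or only the minority of transcripts that fit your design. Each tool reports on the familiar version of its target and is silent about the rest.

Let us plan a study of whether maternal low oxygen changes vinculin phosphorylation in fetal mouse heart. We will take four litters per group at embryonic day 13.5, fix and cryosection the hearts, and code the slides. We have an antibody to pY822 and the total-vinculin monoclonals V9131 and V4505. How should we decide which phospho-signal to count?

It is tempting to let a trusted reagent vouch for each spot. Yet working well on one form, as the enzyme does on its controls, says little about forms that present a different site. Adhesion vinculin is our familiar version, and phosphorylated vinculin is our capped sugar or unexpected transcript. Counting only confirmed spots would leave us studying a minority, and we might miss an effect of oxygen altogether.

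In these hearts, pY822 is chiefly punctate and cytoplasmic, and both monoclonals fail to label that pool. Conformation may be responsible, but nobody has proved it. Whereas the geneticist can move a primer to a retained sequence, we gain nothing by swapping these antibodies. Instead, count background-subtracted phospho-signal throughout alpha-actinin-defined cardiomyocytes, with thresholds set from negative controls. Establish specificity with non-phosphorylatable Y822F tissue if possible. Since low oxygen might alter the distribution, mark junctions with N-cadherin and compare junctional with cytoplasmic mean intensity in each group.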